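Dear Mira,

After four days of making the sodium channel NaChBac, a fly's memory neurons can show normal calcium signals in their axons while barely firing. Slow voltage changes probably admit calcium in place of spikes, helped by local compensation. Anyone relying on those images would believe that firing was intact.

Lamins, which form a mesh lining the nucleus, can deceive us similarly. A mutant that assembles badly may still sit at the nuclear rim, because its lipid anchor holds it there. The defect becomes plain when the anchor is removed.

In each case, a second route preserves the signal after the first has failed. Now to your proposal.

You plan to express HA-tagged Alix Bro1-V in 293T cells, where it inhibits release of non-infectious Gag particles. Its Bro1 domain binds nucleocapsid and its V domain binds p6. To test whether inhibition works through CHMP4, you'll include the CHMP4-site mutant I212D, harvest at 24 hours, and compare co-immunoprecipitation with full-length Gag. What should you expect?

Your Gag band, like the calcium signal or the bright rim, can arise in two ways. Nucleocapsid binding corresponds to spiking or assembly, and p6 to the anchor. Expect the mutant to lose most of its inhibition and still bring down Gag, making it look more selective than it is.

No analogy could tell you this, but I212D in Bro1-V also loses detectable binding to Gag lacking p6. Its failure to inhibit could therefore reflect lost nucleocapsid binding. Test wild type and mutant against full-length Gag, Gag lacking p6 and Gag lacking nucleocapsid, using the very constructs from your release assay. If both interactions disappear, write that CHMP4 binding, nucleocapsid binding or both may be required.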